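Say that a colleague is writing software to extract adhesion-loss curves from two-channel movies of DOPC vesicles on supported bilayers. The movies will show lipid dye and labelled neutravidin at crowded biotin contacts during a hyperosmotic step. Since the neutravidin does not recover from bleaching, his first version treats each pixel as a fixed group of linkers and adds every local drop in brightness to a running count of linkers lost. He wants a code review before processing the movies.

The counter needs replacing, because it will score movement as loss. As blisters open, they push neutravidin into the neighbouring contact, even where bleaching suggests that it cannot move. His code counts the pixels that dim and ignores those that brighten.

Have the program outline the contact in every frame and allow holes inside the mask, using the lipid channel to identify blisters. Avoid hole filling and heavy trimming of the border, as crowded contacts produce small blisters close to the edge.

Next compute T, the sum of background-subtracted neutravidin intensity over the adhered area. Divide T by its preshock value, and then by the fraction of signal remaining in an identically imaged unshocked movie. Do this frame by frame, since real signal loss sets in later near blisters and the rim.

Export blister area and corrected total as separate curves. Flag falling totals or linker-filled blisters for investigation of breakage or pull-out, and label frames with dark blisters and a total near one as displacement.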